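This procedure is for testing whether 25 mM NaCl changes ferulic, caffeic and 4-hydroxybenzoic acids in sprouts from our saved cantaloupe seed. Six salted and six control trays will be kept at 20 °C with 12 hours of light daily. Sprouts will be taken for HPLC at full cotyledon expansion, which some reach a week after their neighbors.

1. Label two tubes per tray, early and late, and never combine them. Melon sprouts that look alike but mature a week apart differ severalfold in phenolic acids, usually outweighing mild salt. The resulting 24 samples are a reasoned precaution, still lacking a direct comparison with pooled sampling.
2. Schedule control picks for days 6 and 14 after sowing, and salt picks for days 7 and 15, to allow for the delay under salt. Adjust as needed so that you take only fully expanded sprouts.
3. Count and weigh every pick. Salt can push more sprouts into the late group, which alone can change a whole-tray concentration.
4. Dry and extract each tube separately, and quantify the three acids individually. Summed phenolics hide much of the difference between cohorts.
5. Include cohort, salt and their interaction in the model, because salt can raise an acid in one cohort without clearly affecting the other. Add a random tray term to link paired picks.
6. Report salt against control within each cohort, with its share and harvest day, so that readers can tell delay from chemical change.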